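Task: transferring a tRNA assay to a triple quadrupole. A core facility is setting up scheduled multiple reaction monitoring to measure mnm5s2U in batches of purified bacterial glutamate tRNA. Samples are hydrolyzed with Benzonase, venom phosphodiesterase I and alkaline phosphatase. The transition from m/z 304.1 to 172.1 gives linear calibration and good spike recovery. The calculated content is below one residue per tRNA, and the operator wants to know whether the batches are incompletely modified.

One modified residue can appear in these digests in three forms: free mnm5s2U, a dinucleotide with uridine, and an unidentified product 154 Da heavier than the nucleoside. Your transition measures only the first. Adding enzyme is no sure remedy, because dinucleotide cleavage apparently feeds the heavier product too. Spiked nucleoside skips that cleavage.

**Check.** Reinject with unscheduled scans across the gradient, looking especially at m/z 458.1 and also at 610.1. Verify isotope patterns, modified-base fragments and a clean enzyme-only blank. Build transitions from the fragments you observe.

**Fix.** Convert each form's area with its own response factor and add the amounts. Borrowing the nucleoside's factor gives only a semiquantitative sum. Test whether the sum survives changes in enzyme dose and time, ideally alongside a known quantity of modified oligonucleotide.

**Report.** Keep the original assay if both extra forms are negligible. If they are substantial and uncalibrated, state a minimum content without concluding that modification is incomplete. Only one laboratory's qualitative observations describe this product, so no standard multiplier exists.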